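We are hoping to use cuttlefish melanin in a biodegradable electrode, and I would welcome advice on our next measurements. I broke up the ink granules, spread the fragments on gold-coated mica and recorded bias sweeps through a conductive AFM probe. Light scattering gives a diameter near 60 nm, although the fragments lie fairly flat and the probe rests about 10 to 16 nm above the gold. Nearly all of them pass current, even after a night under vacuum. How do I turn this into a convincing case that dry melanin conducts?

The number that matters is 10 to 16 nm, since that is the gap the current crosses. It sounds safely beyond tunnelling, but leakage can give even insulating particles a convincing slope up to approximately 20 nm. Its mechanism is uncertain, and your night under vacuum does not eliminate it. Findings are also inconsistent across laboratories, with some seeing hardly any current through a few nanometres. Your case therefore rests on showing what a known insulator does in your own instrument.

Start by preparing vaterite and gold particles on the same gold-coated mica, with heights running from your thinnest fragment to the thickest melanin you might test. Dry them under vacuum overnight alongside the melanin, and measure everything in dry gas without changing probe type or settings. Collect around 100 sweeps on the bare surface to learn your conductance ceiling.

Next, pick out particles in non-contact mode, retracting between locations. For every curve, save h = z(tip in contact) − z(substrate), and leave the light-scattering diameter out of the analysis. Fit G = dI/dV close to zero volts and put all three materials on one graph of G against h.

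Now look for the height beyond which vaterite gives only noise while gold still conducts strongly. Only melanin points beyond it can be interpreted. Should tall vaterite keep passing current, suspect surface water or contamination.

If your fragments are too thin, try intact granules or a thick, continuous layer of the same melanin. Inspect the topography to avoid loosely stacked fragments, whose poor contacts can hide conduction. A positive result there would strengthen the case for the small fragments without settling it.

For now, say that you detected current but cannot tell it apart from probe–substrate leakage. Even a successful comparison will neither supply a conductivity value nor reveal whether electrons or ions carry the charge.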